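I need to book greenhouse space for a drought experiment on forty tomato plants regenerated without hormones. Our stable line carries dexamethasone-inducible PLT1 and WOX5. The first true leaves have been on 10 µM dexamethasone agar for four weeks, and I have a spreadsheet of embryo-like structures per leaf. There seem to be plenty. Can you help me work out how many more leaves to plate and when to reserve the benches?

Do not base the booking on that spreadsheet. Tomato leaves on this medium become covered in globular structures that fail to develop cotyledons, so even large counts may yield no plants. Start a fresh batch with the inducer confined to a bead. This gives fewer embryos, but ones that can complete development.

1. Form beads by dripping sterile 1.6% alginate, 10 µl at a time, into excess 1% calcium chloride.
2. Give them more than an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES, adjusted to pH 5.8.
3. Load them in an excess of the same solution with 10 µM dexamethasone. Try two hours.
4. Arrange young first true leaves on agar lacking both hormones and dexamethasone. Rest one bead on top of each until embryos emerge. Bead number, exposure and loading time are all provisional.
5. Give some leaves solvent-only beads, and keep a few on dexamethasone agar for comparison.
6. Inspect at about week four. If leaves are unresponsive, try renewing the beads. If they carry stalled clusters, try a shorter exposure or a weaker load.
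7. Transfer cotyledonary embryos to medium without inducer, recording their number and how many become rooted plants.

There is no established conversion rate to borrow, so use this batch as your pilot. Divide the rooted plants by all leaves given a loaded bead, including those that did nothing. Divide forty by that yield to estimate the leaves required, then add a margin for transplant losses.

Shoots take roughly eleven weeks from the new induction. Add time for rooting and acclimation, plus another round if the pilot supplies too few plants. Keep the reservation flexible until you see roots.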